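A glowing negative control might suggest that a reporter's destruction tag is broken. Some RNA reporters are meant to be degraded unless their RNA is present, but even a correctly built one accumulates under too strong a promoter, probably because production outstrips removal. Oversupply can thus imitate a defective part.

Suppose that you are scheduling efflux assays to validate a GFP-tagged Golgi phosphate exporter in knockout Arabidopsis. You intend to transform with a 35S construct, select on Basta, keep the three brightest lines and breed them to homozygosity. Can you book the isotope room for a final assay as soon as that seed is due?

This schedule stakes everything on high producers, in which protein may slip past normal controls. As the reporter evades removal, some exporter evades confinement to the Golgi. The resulting plants can look uncomplemented, costing you months of fresh breeding.

Strong overexpression can raise phosphate release as much as deletion, probably through faint plasma membrane localisation, despite restored growth and mostly Golgi signal. Aim for natural abundance, since a merely weaker promoter has no known safe threshold.

1. Transform with a native-promoter fusion at the outset.
2. Keep at least two lines, checking transcripts against wild type.
3. Schedule the 35S lines as a separate gain-of-function experiment.
4. Book the decisive assay for when native-promoter, knockout and wild-type seed will all be ready.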